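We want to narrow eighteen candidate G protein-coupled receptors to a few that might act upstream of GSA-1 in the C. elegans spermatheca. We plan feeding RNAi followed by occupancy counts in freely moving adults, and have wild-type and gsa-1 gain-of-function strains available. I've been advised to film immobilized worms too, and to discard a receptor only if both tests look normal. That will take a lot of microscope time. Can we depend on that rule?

It is a sensible starting policy, though I wouldn't promise that it catches every receptor. Counting alone finds gsa-1, kin-1, kin-2, gpb-1 and pde-6, but loses gpb-2, whose knockdown counts normally and fails about half its transits under immobilization. Filming does expose that defect. The argument for the rule rests on that one gene, so the extra time might recover several of your receptors or none.

1. Work in the wild-type strain. The gain-of-function animals already fail some transits, and gpb-2 RNAi does not detectably increase their trapping on film, so even movies can miss a regulator in that background.

2. Count all eighteen beside empty vector and plc-1 RNAi, which should give about 20% and about 100% occupancy. Advance receptors with raised counts.

3. Pilot the filming with empty vector, gpb-2 RNAi and a few receptors that count normally. Divide age-matched worms from the same plates between counting and five to ten movies per treatment, so that age and plate differences don't confuse the comparison.

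4. Hold young adults on 5% agarose pads with 0.05 µm polystyrene beads. Acquire one frame per second through one of the first three ovulations, ending at exit or at 30 minutes.

5. Compare the share of failed transits with identically mounted controls. If controls fail too, fix the preparation first. If they succeed while a knockdown with a normal count fails, take up the two-test rule on a trial basis and film the remaining receptors.

6. Report both results for each receptor, describing those found only in movies as defective under immobilization. Placing any hit upstream of GSA-1 will take separate genetic tests.

Book the pilot now, carry forward receptors that are abnormal in either assay, and keep any you lack time to film on the list as unresolved.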